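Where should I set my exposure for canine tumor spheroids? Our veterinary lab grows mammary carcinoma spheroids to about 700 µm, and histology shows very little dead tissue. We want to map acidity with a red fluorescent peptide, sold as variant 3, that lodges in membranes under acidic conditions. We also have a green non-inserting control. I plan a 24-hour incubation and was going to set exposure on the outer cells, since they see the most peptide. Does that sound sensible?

Check the center first, because it will probably be much brighter than the edge. Setting exposure on the outer cells could saturate the region you care about.

Your probe is pHLIP variant 3. Although outer cells encounter it first, brightness after a day reflects how much has been retained. Inserted peptide appears to stay in the membrane, so even partial insertion in the acidic interior can outweigh limited penetration.

Look for moderate labeling in the outer 50 µm, a dip at roughly 50-100 µm, and a strong rise into the core. The rim is probably adsorption, since the control labels it too. The dip fits a region with less adsorption and too little acid for much insertion.

1. Incubate intact spheroids with 2 µM probe for 24 hours. Treat parallel spheroids identically with the non-inserting control, K-pHLIP.
2. Wash, fix in 4% paraformaldehyde, and take 5 µm cryosections through the equator. A glancing cut can miss the core.
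3. Set exposure on the brightest region and keep each channel's settings fixed.
4. Subtract background and plot intensity against depth in 20 µm bins.
5. Because your dyes differ, scale the control at the rim and subtract it: S(d) = P(d) − K(d) × P(rim)/K(rim). Here P is probe intensity, K is control intensity, and d is depth.
6. Mark tissue as acidic where the probe climbs beyond the dip while the control stays low.

This pattern comes from a single colorectal line, so locate the boundaries afresh in your canine cells. It may not hold with brief incubations, other variants, or small or necrotic spheroids. If your centers are dim, vary incubation time and spheroid size separately. Improvement with time points toward delivery, whereas improvement with size points toward acidification. You would need an independent calibration to turn intensity into pH values.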